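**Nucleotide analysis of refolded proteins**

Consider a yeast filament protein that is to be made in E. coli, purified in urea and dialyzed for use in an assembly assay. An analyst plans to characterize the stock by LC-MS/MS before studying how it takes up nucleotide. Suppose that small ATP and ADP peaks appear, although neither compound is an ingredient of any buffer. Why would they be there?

Such traces occur with refolded Synechocystis PspA. Host nucleotide may survive purification, but this is untested, and carryover or extraction contamination could also be responsible. An ATP-only blank contains no protein and cannot settle the matter.

For the yeast protein, extract buffer and two amounts of untreated stock in replicate with fresh reagents. Inject after clean solvent, before standards, and verify sensitivity by spiking. If blanks show peaks, decontaminate and repeat. If peaks exceed the blanks and grow with protein, the stock contains nucleotide, whatever its source. Measure each batch and account for its content when calculating uptake.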